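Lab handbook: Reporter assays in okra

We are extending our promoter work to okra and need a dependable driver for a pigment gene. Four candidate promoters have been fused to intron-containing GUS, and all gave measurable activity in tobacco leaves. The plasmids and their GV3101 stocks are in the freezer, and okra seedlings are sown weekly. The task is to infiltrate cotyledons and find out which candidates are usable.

People normally reuse their tobacco strain, but poor delivery can make working promoters look silent.

1. Put one construct into LBA4404, EHA105 and GV3101. In upland cotton cotyledons, expect signals of roughly 10:2.5:1, but this thinly supported ranking may reverse in other species.
2. Measure GUS and an okra wound-responsive transcript, including untreated seedlings, because stronger delivery can increase stress. Both LBA4404 and Silwet L-77 do so in cotton.
3. Adopt the strongest strain throughout if detection is limiting. If stress would distort the answer, choose gentler conditions. Cotton's compromise is EHA105 with 0.01% Tween 20.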